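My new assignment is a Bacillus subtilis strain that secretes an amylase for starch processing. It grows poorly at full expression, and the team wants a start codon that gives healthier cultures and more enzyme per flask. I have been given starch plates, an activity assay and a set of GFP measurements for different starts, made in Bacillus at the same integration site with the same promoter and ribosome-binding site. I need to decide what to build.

My first thought is to take whichever codon gave half the GFP signal. But everything after the start differs here, beginning with the signal peptide's coding region. In E. coli, changing the gene can move a codon's strength severalfold and reshuffle even the canonical starts, probably through RNA folding and neighboring start sites. That evidence is narrow and doesn't cover Bacillus, so I'll check by including the three canonical starts on amylase and comparing their ratios with the GFP values.

The main job is to let the amylase gene choose its own codon. I'll first look for in-frame starts among its early codons, since one could keep expression up whatever I change. Next I'll order primers with N at the three start positions and sequence the pool to make sure the bases are balanced.

How many transformants do I need? With acceptable fraction f, my chance among n is 1 − (1 − f)^n. If three of 64 codons work, 63 colonies give about 95%. I'll take 190, which gives the same odds if only one does. Many may be inactive, so starch halos will be my first filter. If we later tune a secretion helper too, I'll randomize both together and join them by Golden Gate, making 64² combinations.

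Candidates then go into liquid culture beside the parent for secreted activity and biomass. I'll also look for unprocessed precursor, my nearest equivalent of a pathway intermediate, because a buildup would suggest that export or processing is limiting. The best get sequenced, rebuilt and retested, including any with odd codons.

I won't report reduced expression without measuring protein, and high activity won't prove that ribosomes start where I intended. If the team wants a number per codon, every construct gets a broad dilution pilot. My blank will be a strain lacking amylase, since a codon that was dark with GFP might work here.

Should transformants or assays prove scarce, I'll build the standard start and its nine single-base variants and rank those on amylase.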